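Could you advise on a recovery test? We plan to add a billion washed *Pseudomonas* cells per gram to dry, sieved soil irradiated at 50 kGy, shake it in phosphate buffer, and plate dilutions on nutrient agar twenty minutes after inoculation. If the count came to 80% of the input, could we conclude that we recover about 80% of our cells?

You are treating a disabled background as absent, which misleads when something magnifies what is left. A weakened binding motif can still block a protein when tethered to it, for example, probably because tethering concentrates it. In irradiated soil the magnifier is regrowth: *Deinococcus* can survive high doses, and over days in moist soil survivors could multiply enough to inflate a count.

Your soil will be wet for only twenty minutes. Survivors have no time to build a population, and would vanish at the dilutions needed to count hundreds of millions of cells per gram. So yes, plate as planned, and report about 80% recovery with the usual variation among replicates.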